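How much can one summary number conceal? I've been reading about bacterial growth followed by heat output. An additive can raise the maximal growth rate while lowering the apparent affinity for nutrient. These changes offset each other within the measured rate, so an affected culture can pass for an untouched one.

I also read about adults searching for rewards after a demonstration. When it is hidden, a minority copy every choice, failures included, for reasons unknown. They remember every location, yet the group mean suggests general forgetting. In both cases, merging unlike parts disguises a strong, specific change.

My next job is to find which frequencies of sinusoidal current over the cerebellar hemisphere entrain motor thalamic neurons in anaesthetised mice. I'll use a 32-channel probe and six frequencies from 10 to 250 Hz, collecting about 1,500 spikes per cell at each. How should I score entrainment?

The obvious score, the phase-locking value (PLV), also merges things, treating each spike as an arrow and averaging them. Contributions that pull against each other will vanish. Spikes on opposite half-cycles would offset like the two growth parameters, and a cell firing at two precise moments would look indifferent, much as precise copiers look forgetful.

In rats this happens often, particularly at the most effective frequencies, probably because cerebellar folds orient Purkinje cells differently. Mice have folds too, so I suspect I could discard my best frequency.

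Sorting individuals into types, as with the copiers, won't suffice, because one cell can change shape between frequencies. I'll plot every cell's phase histogram at every frequency, looking for peaks 180° apart. I'll compute PLV on ordinary and doubled phases, which superimposes such peaks, and call a cell responsive when the larger value exceeds 4.2/√N, about 0.11 for my 1,500 spikes.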